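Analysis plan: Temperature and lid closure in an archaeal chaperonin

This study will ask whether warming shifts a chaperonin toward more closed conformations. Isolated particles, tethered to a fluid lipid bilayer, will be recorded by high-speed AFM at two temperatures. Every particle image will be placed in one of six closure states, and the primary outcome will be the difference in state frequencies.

**Rationale.** Particles that move during scanning show different poses on different lines. In simulations of a membrane protein complex, this reduces exact-state accuracy by over half when the best-correlating static structure is accepted. We will regard the chaperonin as potentially vulnerable.

**Choice of method.** Because network development requires more than a month, we will first fit 300 known-state simulated images with and without jitter matched to each temperature. Static fitting will be retained only if all six states stay separable. We anticipate that adjacent states will not, and will then use the following procedure.

**Training.** All-atom closure trajectories will be clustered and rendered across tips and poses. A vision-transformer autoencoder will learn to recover states and clean images from line-jittered copies. Jitter caps will cover the more distorted condition, since accuracy deteriorates steeply far above them. Checks will use held-out trajectories and real open and closed preparations.

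**Assignment.** Frames will be stage-subtracted, centered, cropped, classified and denoised, with orientation fitted afterward. The temperature comparison will use the classifier's state counts.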